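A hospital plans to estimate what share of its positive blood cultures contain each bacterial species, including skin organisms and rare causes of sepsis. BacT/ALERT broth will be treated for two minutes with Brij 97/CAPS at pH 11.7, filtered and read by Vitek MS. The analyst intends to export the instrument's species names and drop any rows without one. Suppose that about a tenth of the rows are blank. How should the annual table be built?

**Why would dropping the blanks distort the table?**

The losses depend on species. This preparation identifies most bacteria but misses *Cutibacterium acnes*, even with formic acid. In seeded bottles it often misses *Neisseria meningitidis* too. Both are identified from colonies, so dropping blanks undercounts the missed species and inflates everyone else's share.

**How are the missing names recovered?**

Subculture untreated broth from every positive bottle as the direct preparation starts. Include anaerobic plates, and handle suspected meningococci in a biosafety cabinet. For each blank, read colonies on the same instrument and database. Allow 18–48 extra hours, or longer for slow-growing *C. acnes*.

**Which results belong in the final count?**

Results differ between labs, so compare direct and colony identification of these two species in a few seeded bottles containing blood. Expect colonies to succeed where broth fails, and rely on colonies for any species that does this. Then combine direct and colony identifications, divide each species' bottle count by all positive bottles, and list the remainder as unresolved.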